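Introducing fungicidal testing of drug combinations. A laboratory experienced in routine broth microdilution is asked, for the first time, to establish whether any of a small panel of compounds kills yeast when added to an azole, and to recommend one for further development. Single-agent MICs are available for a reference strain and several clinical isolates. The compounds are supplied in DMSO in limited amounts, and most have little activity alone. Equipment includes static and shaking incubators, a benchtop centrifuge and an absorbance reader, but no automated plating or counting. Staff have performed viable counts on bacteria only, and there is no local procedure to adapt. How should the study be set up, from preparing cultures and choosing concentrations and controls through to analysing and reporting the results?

Shortlist by checkerboard in MOPS-buffered RPMI, then establish killing by viable counts. Practise counting first, as yeasts settle and clump.

Using fresh reference strain colonies, inoculate 1 mL cultures at 100,000 CFU/mL and shake at 35°C. Combine azole at one and four times MIC with each partner's lowest potentiating concentration. Include single agents, sterility, amphotericin B and vehicle controls, matching DMSO at 1% or less.

At 0, 8, 24, 48 and 72 hours, vortex, sample, wash away drug and spread 100 µL of neat and tenfold dilutions. Count after 48 hours. Keep sampling apparently cleared cultures, because some azole combinations kill well early and then allow regrowth.

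Report three independent runs with detection limits and any rebound, ranking by log reduction at 72 hours. Fungicidal means three logs below the inoculum, and synergy means two below the better single agent. Recommend the compound that also kills clinical isolates at low concentrations, subject to cytotoxicity testing.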